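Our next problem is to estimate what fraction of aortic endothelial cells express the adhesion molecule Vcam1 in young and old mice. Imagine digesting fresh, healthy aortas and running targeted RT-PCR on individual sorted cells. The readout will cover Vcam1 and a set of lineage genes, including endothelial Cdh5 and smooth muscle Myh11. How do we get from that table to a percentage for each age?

Everything rests on the denominator. Measured this way, mouse aortic endothelium shows faint Myh11 across the population, so counting only Myh11-negative cells leaves essentially nothing to divide by. The signal's origin remains open.

Run smooth muscle from the same digests and compare Myh11 levels. Where they separate cleanly, keep Cdh5-positive cells on the low-expression side of the gap, leaving overlapping cells aside. Confirm that the retained population expresses endothelial Gpr116 and Eltd1, with the muscle genes Lgr6 and Mrgprf low or absent. Then, for each mouse, divide Vcam1-positive retained cells by all retained cells.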